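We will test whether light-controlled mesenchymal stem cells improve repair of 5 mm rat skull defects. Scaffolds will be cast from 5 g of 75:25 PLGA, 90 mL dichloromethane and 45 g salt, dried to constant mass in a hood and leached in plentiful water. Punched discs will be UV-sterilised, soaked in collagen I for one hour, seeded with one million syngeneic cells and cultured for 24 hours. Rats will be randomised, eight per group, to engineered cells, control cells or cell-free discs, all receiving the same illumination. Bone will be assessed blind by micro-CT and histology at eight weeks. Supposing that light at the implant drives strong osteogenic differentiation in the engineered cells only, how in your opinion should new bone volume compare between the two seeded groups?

The scaffold is 90% salt by dry mass before leaching, which should give connected pores suitable for seeding and bone ingrowth. Residual dichloromethane could harm cells, but it is very volatile, and drying to constant mass followed by extensive leaching should leave too little to matter. Both seeded groups also share the scaffold, collagen coating, cell dose and illumination, so none of these favours either group. A 5 mm rat skull defect usually remains incompletely healed at eight weeks, leaving room to detect improvement.

Given strong osteogenic differentiation in the engineered cells alone, that group should have greater new bone volume than the control-cell group, with more extensive bridging on histology.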